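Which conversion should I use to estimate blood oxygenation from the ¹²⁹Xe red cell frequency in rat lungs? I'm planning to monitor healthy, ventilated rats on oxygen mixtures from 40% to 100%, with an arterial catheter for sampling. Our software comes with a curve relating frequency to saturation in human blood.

Make a rat calibration, because even the direction can differ between species. The human curve rises with saturation, whereas healthy ventilated pigs lose about 2 ppm between 40% and 100% oxygen, with their arteries saturated throughout. Whether rats move beyond full saturation needs checking.

Scan at 40%, 100% and 40% again at fixed inflation, measuring arterial oxygen pressure each time and confirming its recovery before the final scan. If the frequency changes reversibly, calibrate against that pressure. Until then, leave the software conversion off and compare rats only on matching mixtures.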